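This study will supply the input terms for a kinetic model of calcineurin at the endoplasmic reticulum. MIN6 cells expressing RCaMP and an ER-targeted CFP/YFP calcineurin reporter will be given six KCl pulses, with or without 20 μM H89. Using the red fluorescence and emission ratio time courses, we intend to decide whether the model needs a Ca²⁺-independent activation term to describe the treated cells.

The choice of model depends on knowing whether spikes occur under H89. In this preparation the drug abolishes the RCaMP response while spikes continue and the ER reporter climbs in steps. A model fed the RCaMP trace would have to explain those steps with no Ca²⁺ input, and would favor the extra term for a false reason. Spike calls will therefore come from the high-affinity indicator YC-Nano50.

1. Parallel cultures will co-express YC-Nano50 and RCaMP. They will lack the calcineurin reporter, whose CFP and YFP signals would overlap with those of YC-Nano50.

2. Reporter and parallel cultures will undergo the same six additions and washouts of 15 mM KCl, with and without H89. The drug will precede the first addition and be restored after every washout.

3. Buffer-only exchanges will be recorded to measure the disturbance caused by changing solutions.

4. A session will be accepted only if both indicators follow the pulses in untreated cells.

5. An event will count as a spike when the YC-Nano50 ratio increases in time with a pulse, reverses, and exceeds the buffer-only change.

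6. Should neither indicator respond under H89, we will test for resting saturation of YC-Nano50 by checking that ionomycin with Ca²⁺ can raise its ratio. Only unsaturated recordings will be entered as having no detectable spikes.

7. Responses confined to YC-Nano50 will be entered as persisting spikes in parallel cells. They will supply event times, but no amplitudes.

The condition will be labeled "H89", since it is unknown whether the drug acts through PKA here. Wherever spikes persist, we will retain a pulsed Ca²⁺ input of unspecified size and add no Ca²⁺-independent term on the strength of flat RCaMP traces.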